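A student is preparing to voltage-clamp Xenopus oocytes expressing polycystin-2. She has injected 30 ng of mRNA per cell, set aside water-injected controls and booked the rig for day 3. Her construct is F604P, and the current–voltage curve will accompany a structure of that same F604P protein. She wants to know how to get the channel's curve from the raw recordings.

An early recording fails when channel current is buried in background. That happens with wild-type polycystin-2, where about 90 ng is undetectable on days 3–5 and measurable on day 7. Substituting F604P is then risky, because polycystin-1 can push the two currents in opposite directions.

Here, however, F604P is itself the subject, and its greater activity makes it measurable early. She should record on day 3 as planned. Total current equals channel current plus background, so subtracting the mean water-control current at each voltage gives her curve.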